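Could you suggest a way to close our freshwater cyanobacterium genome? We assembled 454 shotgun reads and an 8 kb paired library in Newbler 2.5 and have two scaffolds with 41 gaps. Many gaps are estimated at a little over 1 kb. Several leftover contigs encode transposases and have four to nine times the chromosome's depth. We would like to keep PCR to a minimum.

Most people would first paste a transposase contig between the flanks, or use a merger that requires end-to-end overlaps. Pasting can duplicate hundreds of bases, because Newbler contigs overlap. Strict merging misses true bridges, because a collapsed repeat often ends in sequence from only one of its loci. I would proceed as follows.

1. Run BLASTN on both strands with the 1,000 bases bordering each side of a gap against all contigs. Identity above 95% within the alignment and an E-value below 1e-10 are reasonable starting values.
2. Retain hits pointing correctly into the gap, including those with an unaligned repeat tip. Inspect these by eye. Finding that tip beside another gap supports the explanation.
3. Extend until the sides meet, letting a repeat serve several gaps.
4. Remove the disagreeing tips, use the unique flank there, and only then merge, with each overlap represented once. This keeps sequence from other loci out of your fills.
5. Check lengths against the paired library, remap the reads, and revisit thinly covered joins.

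Save PCR for unsequenced regions, ribosomal operons and long arrays of short repeats.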